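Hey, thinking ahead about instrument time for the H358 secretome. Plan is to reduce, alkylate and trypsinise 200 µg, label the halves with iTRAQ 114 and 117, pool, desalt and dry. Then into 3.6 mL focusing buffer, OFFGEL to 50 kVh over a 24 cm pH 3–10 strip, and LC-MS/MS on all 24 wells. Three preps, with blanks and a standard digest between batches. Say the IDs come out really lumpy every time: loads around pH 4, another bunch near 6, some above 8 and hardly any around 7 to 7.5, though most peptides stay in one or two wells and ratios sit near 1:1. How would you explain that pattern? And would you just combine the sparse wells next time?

Let's sketch the charges on a tryptic peptide. We usually have two basic groups, the N-terminus and a terminal lysine or arginine, set against the C-terminal carboxyl and any aspartates or glutamates. With excess acids, we get a pI near 4. With acids and bases balanced, we land around 6, with histidine nudging us upwards. With excess bases, we land above 8. Very few combinations cross zero charge at 7 to 7.5, so evenly spaced wells should fill unevenly.

Could iTRAQ have made the gap? It acylates amines, but the tag carries its own basic piperazine, so we shift some pI values while keeping the broad clusters. The 114 and 117 tags are chemically equivalent and focus together. That also means our 1:1 ratios support even labelling and mixing but say nothing about losses after pooling.

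Could we have a focusing or recovery problem instead? If salt had spoiled focusing enough to empty a region, we would expect peptides smeared over many wells, whereas most sit in one or two. An occasional dried or leaking well would hardly strike in all three preps exactly where the chemistry predicts a gap, and a steady standard digest would exclude instrument drift.

So we are seeing the natural pI distribution of tryptic peptides, and yes, we can combine the sparse wells. We would still focus and collect all 24, then pool adjacent sparse ones in twos or threes, using unique peptide counts and total ion signal from the first runs to choose them. Each well spans roughly 0.3 pH units, so the 7 to 7.5 gap itself is only about two wells, and we will save a few injections at most unless other stretches are also thin. We should desalt the pools, since glycerol and ampholytes add up too, and keep the crowded wells separate.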